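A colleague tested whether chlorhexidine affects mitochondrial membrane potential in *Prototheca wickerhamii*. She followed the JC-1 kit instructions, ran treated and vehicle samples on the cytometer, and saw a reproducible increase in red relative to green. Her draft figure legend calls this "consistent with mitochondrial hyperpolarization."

Remove "consistent with mitochondrial hyperpolarization" and report the increased ratio, noting that the assay is unvalidated and has responded paradoxically in this organism. CCCP, which should collapse potential, can also produce an increase, though how generally is unknown. Repeat with vehicle, chlorhexidine and CCCP under identical staining, and compare background-subtracted red/green ratios. Unless CCCP sits clearly below vehicle, the result suggests at most a mitochondrial disturbance, and establishes neither a gain nor a loss of potential. Naming a direction also requires a second probe validated with an uncoupler.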